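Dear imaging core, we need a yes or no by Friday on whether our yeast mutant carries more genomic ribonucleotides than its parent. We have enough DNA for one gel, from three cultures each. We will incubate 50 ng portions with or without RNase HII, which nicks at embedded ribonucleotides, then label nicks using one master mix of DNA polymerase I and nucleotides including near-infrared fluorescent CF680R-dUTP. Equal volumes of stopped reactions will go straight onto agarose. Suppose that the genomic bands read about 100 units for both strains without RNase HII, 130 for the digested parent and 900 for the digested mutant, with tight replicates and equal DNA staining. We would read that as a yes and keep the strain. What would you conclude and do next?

Let's start with what digestion added. The parent gained about 30 units and the mutant about 800, with tight replicates from three cultures each. Any alternative explanation has to produce a large signal that needs both the mutant DNA and RNase HII.

My first worry would be loading the reactions without cleanup. Fifty nanograms is only about 150 picomoles of nucleotide, and just part of that gets replaced, so free fluorescent dUTP could easily outweigh incorporated label and contribute background. But every lane gets the same master mix and volume. Even if free dye supplied all 100 baseline units, it would not add 800 only in the digested mutant.

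Could the mutant DNA simply be more broken? Polymerase I would label existing nicks without RNase HII, and the undigested strains read alike, so that fails. Unequal loading fails against the equal DNA staining. RNA hybridized to the genome might provide some primers after cleavage, but from what I know of these enzymes, HII favors ribonucleotides joined to DNA, and polymerase I can already extend annealed RNA ends. A large excess of hybrids would probably have shown up in the undigested lanes too, so I find that a poor explanation.

Then there is the question of what saturates. Each nick starts a tract of labeling whose length depends on time, polymerase and nucleotide supply. Closely spaced tracts can merge, reagents can run low, and heavily nicked DNA can break and leave the genomic band. All of those would tend to reduce the mutant's signal, so they cannot account for its lead. They do affect the size of the estimate, as does the parent's small increment, which means that 800 divided by 30, or roughly 27, is a ratio of signals and need not be the ratio of ribonucleotides. Your Friday question does not depend on that number.

So on those readings I would be very confident that the mutant carries more genomic ribonucleotides than its parent. Run the gel as planned, and if it looks like that, report yes and keep the strain.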